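Someone counting tumour cells in blood would naturally assume that a stain which finds a reference cell line will find the rest. Yet directly labelled antibodies that reveal cells with abundant cytokeratin overlook most cells with little. Passing a test with a strong example says little about whether weak examples can clear the detection limit.

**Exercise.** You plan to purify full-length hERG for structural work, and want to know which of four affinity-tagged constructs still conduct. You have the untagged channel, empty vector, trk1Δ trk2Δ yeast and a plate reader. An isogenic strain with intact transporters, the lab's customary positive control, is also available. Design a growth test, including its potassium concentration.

**Solution.** The customary control is far more capable than the things being tested, so it can succeed under conditions that hide them all. Yeast with intact transporters is the bright reference line, thriving on traces of potassium. Cells relying on hERG are the dim ones, probably because their membrane voltage keeps it largely closed. At 1 mM KCl, the control could flourish while you wrongly rejected every tag.

Here the remedy is to supply more potassium, since a better detector cannot reveal growth that never occurs. Full-length hERG can rescue at approximately 5–10 mM, so 7.5 mM is a reasonable first guess. Results from other labs are mixed, and you must verify it. Inoculate washed untagged-hERG and empty-vector cells at OD 0.05 into inducing medium spanning 0–100 mM KCl, and record for four to five days at room temperature. Test the tagged constructs where those two controls separate best, just below the concentration that lets empty vector grow.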